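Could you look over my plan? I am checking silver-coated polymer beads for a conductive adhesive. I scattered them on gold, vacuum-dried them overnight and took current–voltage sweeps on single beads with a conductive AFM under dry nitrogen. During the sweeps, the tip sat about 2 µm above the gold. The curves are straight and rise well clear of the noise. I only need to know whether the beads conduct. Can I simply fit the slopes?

Yes. Fit G = dI/dV near zero bias, and report beads with slopes clearly above the noise as conducting, without claiming an absolute conductivity.

Leakage between tip and substrate can imitate conduction when the two are within roughly 20 nm, and then you need reference particles to set a height cutoff. Your measured gap is a hundred times that, so you can skip the calibration. Laboratories differ on how far leakage reaches, but on a scale of nanometres. Check that each sweep's recorded height is near 2 µm, and go ahead.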